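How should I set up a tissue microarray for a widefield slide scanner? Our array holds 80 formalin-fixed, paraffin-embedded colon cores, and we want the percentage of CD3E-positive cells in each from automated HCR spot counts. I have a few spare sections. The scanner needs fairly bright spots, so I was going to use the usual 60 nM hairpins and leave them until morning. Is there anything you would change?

I would try a tenth as much hairpin, still left until morning. Whether you use a scanner or a confocal, long amplification at 60 nM can create signal unrelated to your target, likely because spare hairpins adhere to tissue or self-polymerize. Staining all the cores together does not cancel this, since false spots can raise the percentage in every core. A short reaction has its own cost, as your scanner may lose the dimmer spots in the autofluorescence.

Heat 1 µL of each 3 µM hairpin separately to 95 °C for 90 seconds and cool for 30 minutes in the dark. Combine them with 498 µL of amplification buffer to get 6 nM each. Cover the array and incubate for 12 to 16 hours at room temperature, protected from light.

Nobody can promise you a particular improvement, as the support comes from a single lab. Spend your spares on 6, 20 and 60 nM, a probe-free partner for each, and a hairpin-free autofluorescence control. Scan them identically and pick the most dilute mix that preserves detection of T cells in lymphoid aggregates.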